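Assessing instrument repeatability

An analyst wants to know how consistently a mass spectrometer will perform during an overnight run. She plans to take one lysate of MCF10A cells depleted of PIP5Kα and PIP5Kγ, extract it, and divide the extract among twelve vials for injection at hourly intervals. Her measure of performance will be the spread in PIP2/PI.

Ratios to PI can mislead when double-knockdown cultures are compared with controls, since the knockdown lowers measured PI and any decrease per cell inflates the ratio. Here, all twelve vials contain the same material, so no biological difference in PI enters the comparison.

The usual calculation is appropriate. She should compute PIP2/PI for each injection, divide the standard deviation by the mean, and multiply by 100. She should then plot the ratios in injection order and accept the instrument's performance if variation and drift meet the laboratory's limits.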